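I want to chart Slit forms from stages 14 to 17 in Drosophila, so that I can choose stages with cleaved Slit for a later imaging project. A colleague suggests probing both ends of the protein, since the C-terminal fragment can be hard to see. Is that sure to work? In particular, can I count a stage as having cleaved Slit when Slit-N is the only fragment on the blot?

Yes, Slit-N establishes cleavage. Some embryo extracts show it readily while seldom showing Slit-C, so a C-terminal blot alone could wrongly exclude a stage. It does not tell you what proportion was cut.

Whether you also see Slit-C depends on the preparation, and labs' experiences conflict, so try yours. Probe each stage with anti-Slit-N at 1:50,000 and C555.6D at 1:100, checking around both 40 and 80 kDa. Chart missing Slit-C as undetected, and shortlist every stage that has Slit-N for imaging.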